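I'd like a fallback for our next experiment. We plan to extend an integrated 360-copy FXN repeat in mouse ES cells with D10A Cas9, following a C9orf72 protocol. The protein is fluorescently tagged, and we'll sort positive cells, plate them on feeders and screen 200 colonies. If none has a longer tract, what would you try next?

Poor uptake would be most people's first thought, but you'll be growing only cells sorted for the protein.

I'd question the assumption that two repeats will respond alike to one treatment. What a cell makes of a DNA lesion can depend on the motif beside it. For reasons nobody has established, a nick that expands C9orf72 may do nothing detectable to FXN length, so repeating it could just give you another 200 parental clones.

Try a double-strand break next. Combine 120 pmol of wild-type Cas9 with 230 pmol of a guide cutting unique sequence about 15 bp from the repeat, electroporate two million cells, and pick 200–300 colonies ten days later. Most should retain their length, and about 3% may add 100–240 repeats.

Support for that figure is slim, and not every lab sees the same thing, so check it against untreated subclones. Verify larger PCR bands by long-read sequencing, and don't count a missing band as an expansion, because a primer site may have been deleted.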